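A hurried reader of yeast data might decide that a protein joins stress granules only in severe heat, since after mild heat it is missing from granules spun out of broken cells. Yet microscopy shows it clustering under both conditions. The milder association probably disintegrates as the cells are opened.

Ancient DNA can mislead similarly. Enzymes added to eliminate sequencing by-products also attack the chemical damage used to authenticate old molecules. Part of that signature vanishes, and a genuine sample looks doubtful. In the DNA, and probably in the yeast too, an apparent absence reflects the preparation.

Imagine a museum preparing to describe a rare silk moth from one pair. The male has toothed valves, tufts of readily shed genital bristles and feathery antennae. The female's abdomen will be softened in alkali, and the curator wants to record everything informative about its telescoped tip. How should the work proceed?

Here too, something insecure may have to outlast processing. Bristles left by a mate could slip away like the yeast protein, or be cleared with the rubbish like the DNA damage, erasing a sign of transfer.

That is merely a possibility in silk moths. But in the sack-bearers, Mimallonidae, slender evidence shows that females can carry pouches of apparently male bristles, most of which can spill when the tip is extended.

The curator should therefore photograph the tip still withdrawn, unbrushed and unflushed, then ease it out under a microscope. Anything released should be saved and compared with the male's bristles, and the same photographs taken again.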